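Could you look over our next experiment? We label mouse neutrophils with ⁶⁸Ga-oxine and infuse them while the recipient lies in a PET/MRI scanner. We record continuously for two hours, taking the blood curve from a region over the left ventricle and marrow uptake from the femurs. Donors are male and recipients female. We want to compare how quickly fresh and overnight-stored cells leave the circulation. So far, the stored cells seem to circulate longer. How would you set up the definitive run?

Your ventricular curve is the sum of gallium inside cells and gallium released from damaged or dying ones. Released metal circulates and can reach bone, so stored cells could appear to last longer simply by leaking more. Killed-cell and free-isotope controls can identify this contribution, but removing it takes a chelator.

1. Give deferiprone at 26 mg/kg by gavage. It works better for ⁶⁸Ga, whereas ⁸⁹Zr calls for intramuscular deferoxamine at 50 mg/kg.
2. Dose 30 minutes before the infusion, so the drug is present when leakage starts. This is the essential change. The schedule is three times daily until imaging ends, so your session should finish before the second dose is due. Add the gavage to your animal approval.
3. Run both fresh and stored cells with and without drug. Each difference estimates that preparation's removable background. Lung curves should agree, although other organs may read a little lower with drug.
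4. Incubate each preparation in chelator or buffer for 30 minutes and for the full two hours, including detergent-lysed cells to show release. Live cells do not appear to be stripped, but confirm equal retention in yours.
5. Give other mice free ⁶⁸Ga with and without deferiprone to measure the background that escapes clearance.
6. Collect timed blood samples for counting and Y-chromosome qPCR. Calculate percent injected dose per gram as 100 × donor cells per gram ÷ cells injected. The areas under the radioactive and qPCR curves should have a ratio near one. A high correlation is insufficient because it ignores scale.
7. Flush the femurs afterward and count marrow and bone separately. Signal from true homing should persist under chelation.

The evidence is limited to small mouse experiments with unoptimized doses, so begin with a pilot. Check that iron depletion does not alter your neutrophils' behavior, and reconsider the approach if the mice have impaired kidneys. Finally, residual activity may include engulfed debris and does not establish that the cells are alive.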